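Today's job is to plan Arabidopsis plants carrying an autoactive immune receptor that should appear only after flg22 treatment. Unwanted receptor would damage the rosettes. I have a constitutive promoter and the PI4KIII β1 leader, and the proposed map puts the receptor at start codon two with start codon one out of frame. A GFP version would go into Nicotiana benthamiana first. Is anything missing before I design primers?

That map will give me green leaves before I add any elicitor. This leader leaks in agroinfiltrated N. benthamiana with just a frameshift, and neither a Kozak context nor a 21-nucleotide spacer, added singly, quite stops it. My bet is that ribosomes are sailing past start one.

I want context, spacer and frameshift all at once. I'll retain the 576 nucleotides of leader and set an adenine-rich context, purine at −3, right against start one. Five histidine codons and a thymine will take the gap from three bases to 19. The payload stays at start two, and I'll inspect the join for accidental starts and for stops in start one's frame ahead of it.

That version shows no visible resting GFP and lights up with 1 μM flg22. It also lets stable Arabidopsis carry the cell-death protein HIR1 without lesions, so I suspect my receptor will be tolerated. Infiltrated leaves can retain some resting protein, so I'll order primers for the three-part junction and choose among stable lines by mock-versus-elicited blots, requiring more protein without more mRNA.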